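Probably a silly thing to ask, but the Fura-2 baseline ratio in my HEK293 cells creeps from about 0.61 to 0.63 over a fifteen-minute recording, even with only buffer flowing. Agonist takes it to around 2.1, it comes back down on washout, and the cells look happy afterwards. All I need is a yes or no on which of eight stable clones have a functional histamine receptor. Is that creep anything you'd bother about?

No, I wouldn't bother about it. A drift of 0.02 is just over 1% of your agonist response, and cells that recover on washout and look healthy are behaving as they should. A little bleaching, dye leakage or changing background commonly produces that much creep, and it won't turn a negative clone into a positive one.

For the screen, I'd do the following:

- Record a minute of baseline, apply 100 µM histamine for 30 to 60 seconds, and measure the rise from the baseline just before addition.
- Run untransfected parental cells alongside, since HEK293 cells can have a small histamine response of their own.
- Finish with 100 µM carbachol or ATP after washout. A response shows that a histamine-negative clone was loaded and able to signal.
- Test each clone on two separate days, and call it positive if it clearly exceeds the parental cells both times.

This works directly for H1. If yours is H2, H3 or H4 without a coupling partner such as Gα16, check negatives with a cAMP assay before discarding them.

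Note the fraction of cells responding in each clone too, because a patchy response can mean a mixed population. Freeze early vials of the two or three most uniform ones.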